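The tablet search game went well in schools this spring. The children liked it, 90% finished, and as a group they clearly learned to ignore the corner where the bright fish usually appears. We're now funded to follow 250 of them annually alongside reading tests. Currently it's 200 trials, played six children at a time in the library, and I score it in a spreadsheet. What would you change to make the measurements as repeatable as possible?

My main change would be more trials, spread over two or three short sittings each year. A learning score is a difference between two noisy response times, so 200 trials can show a clear group effect while saying little about each child.

Check this with the spring data first. Score odd and even trials separately within each condition, correlate the two learning scores, and correct with 2r/(1 + r). Plot them too, and recalculate without children far from the main cloud, since a few extremes can make a noisy score look reliable. Aim for at least .7. If you get .45, three sittings would bring you to roughly that, whereas .2 would need nine or ten. Then pilot the new version twice, two to four weeks apart, in about 50 children. If agreement stays low or rests on a few children, keep learning as a group measure and try overall distraction by the bright fish as your individual predictor.

Keep each sitting at 200 trials, since they tolerate that, in blocks of 40 with practice to a fixed accuracy criterion. Put the fish in its usual corner on about 65% of its appearances, leaving enough trials elsewhere for comparison. Learned biases can linger, so keep the corner constant within a year, rotate it between years, and begin each year with a short unbiased block to check carryover.

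Include trials without the bright fish too. More distractible children have more to suppress and may look like better learners, so check whether any reading link survives adjusting for distraction (fish elsewhere minus fish absent). Use separate elsewhere trials for the two scores to avoid shared noise.

Groups of six are fine with headphones, dividers and recorded instructions. Use the same tablet model, stands, brightness and game version, with automatic colour adjustment off, and buy spares now. Have children start every trial with a finger on a home spot, because hand position affects tapping time. Test in the same month and at a similar time of day, and screen colour vision once.

Replace the spreadsheet with a script that applies fixed exclusions to the raw trials. Use log response times, since children speed up with age and a shrinking millisecond effect could look like weaker learning. Also find out who the unfinished 10% were and save partial sessions, because losing the weaker readers would bias the very relationship you're studying.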